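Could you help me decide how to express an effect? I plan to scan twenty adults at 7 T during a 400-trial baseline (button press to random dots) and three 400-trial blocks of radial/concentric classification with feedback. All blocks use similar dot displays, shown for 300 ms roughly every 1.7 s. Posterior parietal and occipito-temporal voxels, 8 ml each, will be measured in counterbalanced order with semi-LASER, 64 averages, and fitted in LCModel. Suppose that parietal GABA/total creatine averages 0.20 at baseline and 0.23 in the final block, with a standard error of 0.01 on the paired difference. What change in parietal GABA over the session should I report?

The direct reading is a rise of 0.03 in GABA/total creatine, which is 15% of baseline. With twenty participants and a paired standard error of 0.01, that gives t(19) = 3.0, p ≈ 0.007, and a 95% confidence interval of about 0.01 to 0.05.

What could undo it is a difference between baseline and the final block in how the signal is measured. Visual activation can narrow spectral lines and slightly bias fitted amplitudes, which would deserve thought if you were comparing rest with stimulation. Here, though, both periods have similar displays, the same pace and button presses. Such effects are also only around a percent or two, and they largely cancel in a ratio. Total creatine itself would have to fall by 13% to produce your result, which is implausible within one session.

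The baseline always comes first, so this comparison cannot separate learning from time on task. That would matter for a claim about cause, but you are asking how much GABA changed over the session, which the paired difference measures directly.

The 15% figure stands. I would write: “Parietal GABA/total creatine rose from 0.20 at baseline to 0.23 in the final block (mean difference 0.03, 95% CI 0.01 to 0.05), an increase of 15% of the baseline mean (roughly 5% to 25%).”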